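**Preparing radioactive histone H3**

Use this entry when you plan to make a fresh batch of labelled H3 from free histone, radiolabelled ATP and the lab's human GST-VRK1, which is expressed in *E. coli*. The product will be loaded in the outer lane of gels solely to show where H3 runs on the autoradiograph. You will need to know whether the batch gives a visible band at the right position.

1. **Use the fusion uncleaved.** The tag matters when a band is offered as evidence that VRK1 itself phosphorylates a protein. Removing GST makes radiolabelling of free H3 undetectable while sparing that of BAF, so a new substrate claim needs enzyme with and without GST compared on the candidate and BAF. A position marker makes no such claim and works whichever activity attaches the phosphate. Cleavage would only cost you the band.

2. **Incubate the enzyme with H3 and radiolabelled ATP in the usual kinase buffer.** Set up a second tube without H3, so that you can recognise bands arising from the enzyme preparation.

3. **Stop with SDS sample buffer and heat.** This ends the reaction and leaves the marker ready to load.

4. **Run a portion, stain the gel and expose it.** The radioactive band should overlie stained H3. The fusion labels H3 more weakly than BAF, so choose the loading from this exposure.

5. **Aliquot and date the batch.** The date lets users allow for decay. Once the bands line up, put the marker into routine use.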